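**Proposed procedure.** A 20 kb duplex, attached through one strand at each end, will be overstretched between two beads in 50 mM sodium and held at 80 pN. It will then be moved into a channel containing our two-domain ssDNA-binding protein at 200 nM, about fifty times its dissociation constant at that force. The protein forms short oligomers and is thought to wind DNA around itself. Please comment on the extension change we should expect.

**Reviewer's comments.** Incomplete binding would be most readers' first objection, but fifty times the dissociation constant gives about 98% occupancy.

What complicates the forecast is that the tether has two possible paths for force, and starts out using one. When something connects an unused path, stress is spread more thinly and the structure springs back. From outside, this is indistinguishable from contraction.

The unused path is the melted complement, which generally stays on the tether. An oligomer might grip both strands, and this kind of coupling is probably why melted duplex can show ten times the shortening of true ssDNA. A large, clean signal could thus be taken as proof of winding when little occurs.

If your protein couples the strands fully, expect to lose about 0.05 nm/nt, or 1 µm, without either strand being compacted. Winding has to be measured separately:

1. Fit bare ssDNA to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Typical values are L = 0.565 nm/nt, p = 0.72 nm and S = 800 pN, with kT = 4.11 pN·nm.
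2. Write x(80) − x(40) into the protocol as the prediction for complete coupling.
3. Build a version with both beads on one strand and two nicks in the other, and overstretch it to release the intervening segment.
4. Measure it at 80 pN in the same buffer, then at lower forces, and base any claim of winding on those values.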